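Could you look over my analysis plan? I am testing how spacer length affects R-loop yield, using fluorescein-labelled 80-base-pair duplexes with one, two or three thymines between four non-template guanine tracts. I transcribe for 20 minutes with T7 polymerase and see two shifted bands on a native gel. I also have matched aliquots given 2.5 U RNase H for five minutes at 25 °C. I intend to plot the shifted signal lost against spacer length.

That plot could distort your trend. Displaced strands that form stable G-quadruplexes can leave R-loops partly undigested under your conditions, with the one-thymine construct likely missing the most.

First, validate the shifts. Expect both to disappear when ITP/GMP replaces GTP, and just the slower with 7-deaza-GTP/GMP. A quadruplex-only marker should run well below them. Next, plot their combined percentage of total DNA in each undigested lane, reporting enzyme resistance separately. Finally, since reports of resistance are mixed, sample your own digests at several times at both 25 °C and 37 °C.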